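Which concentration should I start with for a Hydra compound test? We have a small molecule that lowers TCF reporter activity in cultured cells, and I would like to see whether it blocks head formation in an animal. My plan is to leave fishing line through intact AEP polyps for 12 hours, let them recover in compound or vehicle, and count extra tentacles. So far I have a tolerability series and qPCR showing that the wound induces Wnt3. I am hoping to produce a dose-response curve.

Settle the vehicle baseline before choosing a dose. With your design it will probably be zero, leaving the compound nothing to reduce.

The biggest problem is the strain. Basel and 105 grow ectopic oral structures after prolonged wounding, but AEP generally does not, although Wnt genes rise in all three. Your qPCR therefore cannot validate the assay. Intact animals are a second problem, because their existing organizers suppress new heads even when Wnt genes are induced.

I would proceed as follows.

1. Obtain Basel, the best characterized strain for this purpose. Strain 105 is an alternative. Recheck the tolerated doses in the new stock.
2. Cut off each head and foot, and immediately pass the line across the middle of the column.
3. Withdraw it after 12 hours.
4. Divide the animals among your compound doses, matched vehicle, and 5 µM iCRT14. That reference inhibitor should lower the count relative to 0.05% DMSO.
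5. Include untreated Basel prepared the same way as your positive control, and impaled intact polyps as your negative. In another trimmed group, pull the line straight out, which should give fewer tentacles.
6. Four days after injury, record ectopic tentacles for every animal. Count lone tentacles as well as those on complete heads.

Crosswise wounds are the simplest choice for a dose series. If you want to test heads at the aboral end, thread the trimmed column lengthwise for 12 hours and then remove its oral half. Otherwise the regenerating oral end will suppress those heads whether or not your compound works.

Run a vehicle-only pilot to decide how many animals each dose needs. Evidence for the strain difference is thin, so put your AEP beside Basel in that pilot. If only Basel responds, suspect the background before your handling. AEP may still be useful for testing the compound on ordinary regeneration.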